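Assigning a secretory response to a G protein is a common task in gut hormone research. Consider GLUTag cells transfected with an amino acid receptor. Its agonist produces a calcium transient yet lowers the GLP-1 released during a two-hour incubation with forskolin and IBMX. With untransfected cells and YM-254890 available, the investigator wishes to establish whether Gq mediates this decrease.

The background stimulus must be insensitive to the inhibitor. Forskolin/IBMX fails this requirement, because as little as 100 nM YM-254890 diminishes the secretion it produces and can therefore conceal a rescue. The better starting choice is 300 nM PMA, a protein kinase C activator whose effect is not detectably reduced.

Measure basal release, PMA alone, and PMA with agonist in both cell populations, under vehicle and inhibitor. After verifying that PMA is spared and inhibition remains measurable, express inhibition relative to each group's own PMA value. Its attenuation implicates Gq.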